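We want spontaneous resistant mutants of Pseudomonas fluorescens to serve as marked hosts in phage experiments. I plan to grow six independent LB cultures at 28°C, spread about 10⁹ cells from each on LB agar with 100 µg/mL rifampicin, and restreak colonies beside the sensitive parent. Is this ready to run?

Selecting in rich broth, with no comparison of media, resembles a plan that can fail with phages. A selection can be swamped when growth conditions let ordinary cells display very little of the target. LUZ24-like phages, for instance, may clear PAO1 in acetate minimal medium but spare it in LB, probably because their receptor, Psl, falls about tenfold. Labs disagree about this, so anyone selecting with those phages should check for clearing and keep the successful medium throughout.

That escape requires a target the cell can grow without. Your agent is rifampicin, which inhibits RNA polymerase, and no broth makes transcription optional.

Go ahead in LB. Incubate the plates in the dark for about two days, pick one colony per culture, and restreak on the same selective agar. Freeze the isolates that grow where the parent does not.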